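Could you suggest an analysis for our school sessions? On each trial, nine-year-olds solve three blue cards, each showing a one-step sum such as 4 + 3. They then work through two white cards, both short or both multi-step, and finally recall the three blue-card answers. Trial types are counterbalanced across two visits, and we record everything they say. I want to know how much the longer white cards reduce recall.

Compare the two trial types directly. Sum length complicates this comparison when some remembered answers come from multi-step sums: children recall those worse, and a fixed mix gives them shorter delays, concealing forgetting. Your remembered answers all come from one-step blue cards, so that cost cannot differ between conditions.

Mark recall against what each child originally answered. Calculate each child's accuracy after short white cards minus accuracy after long ones, and report the mean difference with its confidence interval. It reflects extra time and interference together.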